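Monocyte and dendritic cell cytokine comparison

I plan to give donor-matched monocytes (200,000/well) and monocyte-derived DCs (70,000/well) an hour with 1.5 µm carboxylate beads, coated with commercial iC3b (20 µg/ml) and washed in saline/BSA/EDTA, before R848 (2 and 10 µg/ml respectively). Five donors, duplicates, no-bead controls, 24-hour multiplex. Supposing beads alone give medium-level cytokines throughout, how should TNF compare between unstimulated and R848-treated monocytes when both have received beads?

Let's start with what each well sees, taking "medium-level" to mean no higher than medium alone. Both sets of monocytes get the same beads, and one also gets R848, which strongly induces TNF in human monocytes, mainly through TLR8. At 2 µg/ml, roughly 6 µM, we have an effective dose.

Could endotoxin on the beads or iC3b confuse this? Monocytes respond to very small amounts, so meaningful contamination should raise TNF, IL-6 or IL-8 with beads alone. We see no rise. A subthreshold trace might adjust the R848 response, but it wouldn't explain a large difference between wells given identical beads.

Could iC3b suppress the response? CR3 engagement can dampen TLR-driven cytokines, but it would need to abolish nearly all the TNF to erase this contrast, and partial inhibition is much more plausible.

We should therefore expect far more TNF from the R848-treated monocytes, probably in all five donors. As a rough estimate, that means nanograms per millilitre against tens of picograms or less in the unstimulated wells, so we may need to dilute the stimulated supernatants for the multiplex. Any effect of the coated beads themselves will show in the comparison of R848 with and without beads.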